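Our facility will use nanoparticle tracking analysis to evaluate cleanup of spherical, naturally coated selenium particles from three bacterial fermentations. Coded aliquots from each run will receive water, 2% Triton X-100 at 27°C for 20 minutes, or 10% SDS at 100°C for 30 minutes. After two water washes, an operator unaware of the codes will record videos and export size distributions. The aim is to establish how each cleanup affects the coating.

The usual analysis would read the smallest size shift as the least coating damage, but tracking measures diffusion and cannot tell how much cap remains. A cluster is tracked as one large object. Triton can therefore give the greater shift through aggregation, although boiling SDS removes more of the lipid-rich cap.

We will analyze two endpoints within each fermentation. For aggregation, we will compare triplicate size distributions with the water control and examine several electron microscopy fields. For composition, we will assay lipid, protein and carbohydrate on pelleted, resuspended particles, keeping supernatants separate. Each loss will be reported as 1 − treated/untreated, using amounts per milligram of dry particles.

The SDS arm will not serve as a stable size reference. Even a single strain can yield no detectable growth or successive increases with cap loss, and the discrepancy is unexplained. We will add SDS aliquots boiled for 0 and 10 minutes to look for a trend. Because evidence from different laboratories is inconsistent, the detergent ranking will be verified here before we recommend a cleanup.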